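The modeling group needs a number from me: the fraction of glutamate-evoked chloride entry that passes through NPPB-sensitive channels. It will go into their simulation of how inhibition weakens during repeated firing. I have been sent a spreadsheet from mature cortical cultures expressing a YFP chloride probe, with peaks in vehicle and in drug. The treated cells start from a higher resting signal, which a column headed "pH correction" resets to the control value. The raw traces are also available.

Dividing one peak by the other assumes that the drug closed a route and changed nothing else. Yet NPPB may depolarize neurons, pushing chloride through the surviving routes. If so, that correction erases real loading, and the simulation inherits the wrong starting concentration and driving force.

I'll restore the raw values and tabulate the resting shift, the peak above the settled baseline, and recovery. Then I need NPPB repeated in gluconate saline with about 8 mM chloride, plus a pH indicator run. If the shift disappears and pH doesn't account for it, the correction goes. If it remains, I'll pursue pH or optical interference.

I also need current-clamp recordings with NPPB, glutamate and both. At room temperature, chloride heads toward [Cl]out × 10^(Vm/59), with Vm in millivolts, so unequal voltages make the peaks hard to compare. Gramicidin measurements of reversal potential will supply the driving forces.

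The modelers will get a provisional range, checked against other blockers because NPPB is nonspecific. Depolarization is still an unproven cause of such shifts, so I'll request imaging at fixed voltage before they settle on a value.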